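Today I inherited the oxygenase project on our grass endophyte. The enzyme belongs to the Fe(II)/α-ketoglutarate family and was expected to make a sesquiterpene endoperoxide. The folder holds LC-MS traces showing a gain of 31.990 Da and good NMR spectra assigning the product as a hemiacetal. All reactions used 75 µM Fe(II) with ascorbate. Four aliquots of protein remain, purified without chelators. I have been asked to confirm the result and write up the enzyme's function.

Data like these can arise in two ways. The enzyme may make the hemiacetal, or it may release an endoperoxide that free Fe(II) then rearranges at constant mass. Repeating the old recipe cannot tell me which, so I need a reaction that runs on copurified iron alone.

I will use 10 µM protein, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate in 50 mM Tris-HCl, pH 7.5. Only its twin gets 100 µM FeSO₄. Both go at 30 °C for 2.5 hours, with early samples and no acid in the quench. If the protein proves inactive by itself, I will titrate in up to one equivalent of iron.

A different retention time at the same mass without the supplement would make the hemiacetal a suspected artifact. I would then isolate the new compound for NMR and hydrogenolysis, looking for an extra 2.016 Da. Blaming iron is still an inference, so I would also check whether Fe(II) and ascorbate turn it into the hemiacetal without protein. The write-up can wait for that comparison.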